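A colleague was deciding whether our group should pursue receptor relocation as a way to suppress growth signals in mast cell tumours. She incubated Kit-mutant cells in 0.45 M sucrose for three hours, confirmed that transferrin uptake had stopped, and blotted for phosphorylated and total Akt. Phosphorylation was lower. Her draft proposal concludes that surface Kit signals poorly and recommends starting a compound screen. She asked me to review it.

This conclusion could credit relocation for an effect of receptor loss. When sucrose blocks clathrin, active Kit appears to enter by a filipin-sensitive pathway and is depleted within about three hours. Before screening, she should repeat the incubation with 50 µM Pitstop 2 and 1 µg/mL filipin combined, alongside vehicle and single treatments. Akt becomes interpretable only once Kit stains at the membrane and its loading-corrected mature band matches vehicle. Results elsewhere conflict, so those controls must show that the rescue works in her hands.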